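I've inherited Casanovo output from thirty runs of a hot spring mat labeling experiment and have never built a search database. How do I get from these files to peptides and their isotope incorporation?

Turn the confident Casanovo sequences into a FASTA, search your spectra against it, then measure incorporation with MetaProSIP in OpenMS. You'll need the raw files too, since Casanovo's output contains no isotope envelopes.

1. Find out which isotope was used and which runs are unlabeled. Convert the raw files to centroided mzML with msconvert.
2. Pool the mzTab predictions from unlabeled or lightly labeled runs, which you need because heavy peptides sequence poorly. Start with scores above 0.99 and lengths of 7 to 30 residues. Looser cutoffs admit wrong same-mass variants that can outscore the true peptide and still pass FDR filtering.
3. Strip modifications, merge I/L duplicates and write one FASTA entry per peptide.
4. Add contaminants and any mat metagenome proteins as tryptic peptides, dropping predictions that nearly duplicate them. Generate reversed decoys, keeping the terminal K or R fixed.
5. Search with Comet or MS-GF+ at 10 ppm with cleavage disabled, typically with fixed carbamidomethylation and variable methionine oxidation. Filter to 1% FDR, which is optimistic for a database derived from the same spectra.
6. Run FeatureFinderCentroided, IDMapper and MetaProSIP to get relative isotope abundance (how heavy the new peptide is) and labeling ratio (how much is new).
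7. Assign taxa with Unipept, treating I and L as equal.

Try one control and one labeled run first. The control should read about 1.1% 13C or 0.37% 15N. If heavy labeling leaves few identifications, transfer them from controls after retention time alignment. A diverse mat may need a different Casanovo cutoff, so search at several and keep the one giving the most replicated labeled peptides from plausible organisms.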